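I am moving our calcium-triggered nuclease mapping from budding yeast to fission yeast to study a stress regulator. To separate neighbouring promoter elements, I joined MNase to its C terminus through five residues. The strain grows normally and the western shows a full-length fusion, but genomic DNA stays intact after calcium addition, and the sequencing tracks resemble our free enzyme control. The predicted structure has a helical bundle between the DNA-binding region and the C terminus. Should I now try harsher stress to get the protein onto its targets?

Rebuild the tag before changing the stress. Healthy cells and an intact protein do not show that MNase can touch DNA. The bundle may hold it farther away than five residues can span, so your regulator could already be bound.

Use the established linker of roughly 33 residues, triple FLAG included, followed by MNase residues 83–231. Make an N-terminal version too, as switching ends is a more promising way to alter cutting than trimming the connection.

Compare both with your present strain and free nuclear MNase, with and without calcium. Abundant factors typically produce a gel smear within about 2.5 minutes. A scarce regulator may not, so also examine known targets. For mapping, test 10–60 seconds, since longer digestion builds background.

Once cleavage works, learn the pattern around isolated, identically oriented motifs. One site can produce several peaks, so confirm neighbouring elements by individual mutations.

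Poor reach is an unproven explanation, drawn from a few budding yeast proteins. Restored cutting with the longer linker would implicate your original construct.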